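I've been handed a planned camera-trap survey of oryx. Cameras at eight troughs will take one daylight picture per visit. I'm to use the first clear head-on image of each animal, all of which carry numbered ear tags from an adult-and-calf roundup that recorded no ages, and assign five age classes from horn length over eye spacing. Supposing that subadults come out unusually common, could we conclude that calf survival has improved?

Repeat visits by a few thirsty youngsters would be most people's objection, but the tags let me count each animal once.

My own doubt is that each measurement rests on a single, uncontrolled pose. When an object slants away from the viewer, part of its length disappears into depth, and a short upright object looks much like a longer slanting one.

Oryx horns sweep backward, and lifting the muzzle lays them back further without changing the eye spacing. Adults could thus be filed as subadults, producing the very surplus we'd be crediting to calf survival. I don't know how large the effect is in oryx, but the surplus alone couldn't rule it out.

A clear head-on image is no guarantee of full horn length. I'll ask for the traps to record clips, compare frames for every animal, and measure where the horns stand most nearly at right angles to the camera's axis. Scoring a subset from the first clear frame as well should reveal whether apparent subadults turn into adults. If the settings can't change, I'll use broader classes, note the probable bias toward youth, and make no claim about survival.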